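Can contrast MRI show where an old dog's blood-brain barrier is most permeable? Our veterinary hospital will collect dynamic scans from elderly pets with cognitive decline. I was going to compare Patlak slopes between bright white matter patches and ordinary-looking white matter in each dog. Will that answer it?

Contrast accumulates by crossing vessel walls, so your slope reflects their area as well as their permeability. Contrast still in plasma gives the intercept, vp. In older people the two often increase together, with mixed results between labs, so check the directions in dogs.

Compare equally deep regions using a repeated-measures model, first without vp and then with it as a covariate. Neither version isolates permeability, because vp doesn't measure wall area. Give readers vp and both results, and limit your claim to how much leaks per tissue volume.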